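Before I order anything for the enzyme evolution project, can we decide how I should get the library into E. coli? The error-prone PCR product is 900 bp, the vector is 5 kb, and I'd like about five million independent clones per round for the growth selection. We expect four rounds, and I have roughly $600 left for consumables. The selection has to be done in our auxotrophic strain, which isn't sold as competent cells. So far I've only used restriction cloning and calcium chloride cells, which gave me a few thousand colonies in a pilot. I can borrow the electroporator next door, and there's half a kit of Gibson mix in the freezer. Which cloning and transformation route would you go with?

I'd keep restriction cloning, electroporate into commercial high-efficiency cells, then move the supercoiled library into your auxotroph. Calcium chloride cells are probably your main bottleneck, and homemade electrocompetent cells handle intact plasmid much better than ligations.

Spend roughly $300 on DH10B-type electrocompetent cells rated at 10¹⁰ per µg, enough for two pulses per round, and the rest on cuvettes and cleanup columns. Ligate 1 µg of double-digested, dephosphorylated, gel-purified vector with 550 ng insert overnight at 16°C. Column-purify into 10 µL water to prevent arcing. Pulse 2 to 3 µL per 25 µL cells at 1.8 kV in 1 mm cuvettes, recover for an hour in SOC, and plate dilutions alongside a vector-only control. Grow the rest on large plates, scrape and miniprep.

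Harvest the auxotroph at OD600 0.5, wash three times in ice-cold 10% glycerol, and electroporate 100 ng of library, aiming for 50 million transformants. Wash before selection so that nutrient carryover doesn't feed inactive clones.

Test your homemade cells before ordering. If they reach 10⁹ per µg and a trial ligation scales to five million, you can transform directly and save the money. Keep the Gibson mix as a fallback if ligation is poor or vector background is high, using 25 to 30 bp overlaps and desalting before the pulse.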